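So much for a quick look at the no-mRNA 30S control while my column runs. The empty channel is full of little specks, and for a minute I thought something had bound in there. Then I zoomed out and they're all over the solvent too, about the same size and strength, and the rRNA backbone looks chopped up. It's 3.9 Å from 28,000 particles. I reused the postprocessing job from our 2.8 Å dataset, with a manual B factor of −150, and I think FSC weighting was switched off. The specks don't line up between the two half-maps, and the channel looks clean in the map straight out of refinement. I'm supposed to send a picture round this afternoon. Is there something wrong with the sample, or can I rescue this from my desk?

You can rescue this from your desk, and nothing here suggests a bad sample. Specks throughout the solvent that differ between half-maps are noise. A B factor of −150 without FSC weighting has amplified it, and chopped up the backbone too.

Rerun postprocessing from this refinement's unfiltered half-maps with FSC weighting on and automatic B factor estimation. Clear any manual low-pass value inherited from the 2.8 Å job so that the map is filtered at about 3.9 Å, and check that the mask and pixel size belong to this dataset. It should take only a few minutes.

If it still looks harsh, compare B factors of −50, −80 and −100, and keep the sharpest with a continuous backbone and quiet solvent. The 30S head often moves relative to the body, so local resolution filtering helps if only that region stays ragged. Reset the contour for each map, since sharpening changes the scale.

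For this afternoon, the map straight out of refinement is perfectly good if you label it unsharpened. It also makes the better case for an empty channel, because sharpening can hide weak, flexible mRNA. If you show it beside an mRNA-bound map, filter both to the same resolution and contour them so the nearby rRNA matches.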